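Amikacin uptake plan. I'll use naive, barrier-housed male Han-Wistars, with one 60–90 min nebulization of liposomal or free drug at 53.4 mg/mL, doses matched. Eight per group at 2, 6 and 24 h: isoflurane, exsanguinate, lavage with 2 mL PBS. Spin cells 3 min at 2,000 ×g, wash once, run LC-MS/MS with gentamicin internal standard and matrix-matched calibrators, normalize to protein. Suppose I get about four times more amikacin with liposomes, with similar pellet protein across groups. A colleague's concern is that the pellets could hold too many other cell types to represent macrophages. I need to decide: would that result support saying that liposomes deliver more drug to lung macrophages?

Yes, that result would support saying that liposomes deliver about four times more amikacin to lung macrophages, specifically the alveolar population recovered by lavage.

The pellet is unsorted, but lavage cells from naive, barrier-housed rats are typically about 90–95% or more macrophages. The few lymphocytes, neutrophils and epithelial cells contribute little protein, and exsanguination limits blood contamination. For a 5% minority to create a fourfold rise on its own, those cells would each need roughly 60 times the drug content of a macrophage in the free-drug group, while the macrophages gained nothing. That is implausible when macrophages are the main cells clearing particles from the alveoli.

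A large neutrophil influx confined to the liposome group could change the mixture, but one exposure is unlikely to cause that, and similar pellet protein across groups argues against it. Sorting is therefore unnecessary.

I'll keep the design and report amikacin per milligram of lavage cell protein at 2, 6 and 24 h, with the liposomal-to-free ratio and its confidence interval at each time.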